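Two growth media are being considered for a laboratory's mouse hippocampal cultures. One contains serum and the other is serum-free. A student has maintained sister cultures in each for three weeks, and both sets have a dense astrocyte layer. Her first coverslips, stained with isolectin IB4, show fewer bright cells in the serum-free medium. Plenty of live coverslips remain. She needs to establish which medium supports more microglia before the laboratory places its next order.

She should count total microglia with Iba1 or CD11b and reserve IB4 for the round subset.

**Question 1. Why can her first coverslips not settle the choice?**

IB4 can stain round, activated microglia well but leave ramified ones lost in the astrocyte background, where a lower cutoff cannot separate them. A medium that favors branching could thus appear to support fewer cells. If half the microglia are ramified, up to half could go uncounted. Iba1 and CD11b label both forms.

**Question 2. How should she obtain the counts?**

She fixes sister coverslips for 25 minutes with 4% paraformaldehyde and stains them side by side. After permeabilization with 0.1% Triton X-100 and a two-hour block in 2% donkey serum, she applies rabbit anti-Iba1 at 4°C overnight. The starting dilution is 1:800, tuned on untreated cells to resolve thin processes. Next come a Cy3 or Cy5 secondary for an hour, a nuclear counterstain, and FITC-IB4 in calcium-containing buffer.

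With imaging settings unchanged, she captures a minimum of ten random fields per culture, chosen without viewing the lectin. Each nucleus enclosed by an Iba1-positive body counts toward the total. She counts round cells that outshine nearby astrocytes in IB4 separately, using constant size and intensity limits established from hand-scored, coded images.

Total density equals Iba1-positive cells divided by area, and this decides between the media. The round fraction equals round, IB4-bright, Iba1-positive cells divided by all Iba1-positive cells. Calling that fraction activated requires support from a marker such as MHC II.

**Question 3. How can she tell whether IB4 really misses cells in her cultures?**

She must check directly, because the evidence comes from rat co-staining in which the loss was not quantified. On untreated, double-stained coverslips from each medium, she marks cells using only IB4 and then displays Iba1. For round and ramified cells separately, she divides the number the lectin found by the Iba1-positive number. Merely showing that every lectin-positive cell carries Iba1 would say nothing about those overlooked.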